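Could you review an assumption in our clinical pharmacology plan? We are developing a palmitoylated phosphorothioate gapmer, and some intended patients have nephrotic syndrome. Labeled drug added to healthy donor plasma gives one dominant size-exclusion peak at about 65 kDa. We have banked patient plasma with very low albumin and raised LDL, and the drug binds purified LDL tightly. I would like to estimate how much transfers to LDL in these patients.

Do not divide the drug between albumin and LDL alone, because that could greatly overstate the transfer. Your peak establishes a size, and albumin shares that size with proteins that bind the phosphorothioate backbone, notably histidine-rich glycoprotein (HRG). LDL particles are also scarce in molar terms, which offsets their tight binding.

First, measure Kd for albumin, HRG, transferrin, HDL and LDL by fluorescence polarization, using 2 nM conjugated and unconjugated gapmer. Next, measure each carrier in the patient samples, since nephrosis changes many proteins. Convert to molar binding-site concentration C, calculate w = C/Kd, and estimate each share as w/(1 + Σw). Sum the shares for each elution window. A protein at 1 µM with a Kd of 5 nM would have a weight of 200, enough to compete seriously with lipoproteins.

Then run whole patient plasma beside free probe and unconjugated controls. HRG is only a candidate, so test it by depletion and add-back. Finally, repeat at therapeutic concentrations, because this calculation assumes trace drug and scarce carriers can saturate.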